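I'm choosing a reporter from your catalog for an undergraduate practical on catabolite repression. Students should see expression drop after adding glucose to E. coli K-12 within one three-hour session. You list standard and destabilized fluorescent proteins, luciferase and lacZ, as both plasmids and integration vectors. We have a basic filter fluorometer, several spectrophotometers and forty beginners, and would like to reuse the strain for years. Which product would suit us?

I'd choose lacZ, though I'm not a supplier and can't see that catalog. You may not need a vector, because a Lac-positive K-12 strain such as MG1655 already has the chromosomal reporter and keeps for years at −80 °C. Avoid DH5α and similar cloning strains. If yours lacks lacZ, integrate it under the wild-type lac promoter, since lacUV5 largely escapes catabolite repression.

Provide cultures in glycerol minimal medium at an OD600 near 0.3. Students add 1 mM IPTG, split after 15 minutes, and give half 0.4% glucose. Sample every ten minutes for an hour, then assay permeabilized cells with ONPG at 420 nm.

The enzyme is stable, so have them plot activity per milliliter against time and look for the slope dropping. Rehearse once, including a glucose plus 5 mM cAMP flask to show reversal.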